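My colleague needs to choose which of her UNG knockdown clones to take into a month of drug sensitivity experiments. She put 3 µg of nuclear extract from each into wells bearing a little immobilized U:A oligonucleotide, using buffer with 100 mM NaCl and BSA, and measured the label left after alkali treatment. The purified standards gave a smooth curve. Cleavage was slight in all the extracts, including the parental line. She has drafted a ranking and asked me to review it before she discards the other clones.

The natural next move is to double the extract to spread the clones apart, but that would probably reduce cleavage further. Without other DNA present, extract proteins appear to coat the substrate, and inhibition grows above roughly 0.5 µg per well. That figure is only a guide, and the mechanism is inferred, but her ranking could reflect DNA binding as much as knockdown.

She should keep every clone and repeat the assay with 1 µg/ml herring sperm DNA in all wells, standards included. For her plates, she should titrate this competitor at the top extract load and keep the lowest concentration giving maximal cleavage with unchanged standards. Excess purified glycosylase, added after extract and before alkali, should then cleave as much as in unexposed wells.

Next she should fit the standards' retained signal to y = A·exp(−Bx) + C and calculate activity as x = −ln[(y − C)/A]/B, avoiding the plateau. I would accept a ranking once activity is proportional to protein, lesion-free DNA survives, and uracil glycosylase inhibitor suppresses most parental activity.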